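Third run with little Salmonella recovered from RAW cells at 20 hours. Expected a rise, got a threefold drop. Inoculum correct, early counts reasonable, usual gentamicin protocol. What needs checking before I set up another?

My best bet is that you're losing infected RAW cells, since Salmonella in dying cells are killed by gentamicin or washed away. Compare infected and uninfected wells at 2 and 20 hours, before and after washing, and count the attached cells. Late-log cultures express SPI-1 and can kill macrophages within hours. If the monolayer is thinning, use a stationary overnight culture, opsonised in 10% normal mouse serum for 20 minutes, at an MOI of 5 to 10. Wash gently and seed about 200,000 cells per well in a 24-well plate, as overgrown RAW cells lift easily.

Next, check the overnight gentamicin concentration. Left at 50 to 100 µg/ml, enough enters the cells to suppress replication. Use 100 µg/ml for an hour, then 10 µg/ml, and make sure there's no pen/strep in the medium.

If the monolayer is intact and the dose is already low, suspect the cells or the strain. Activated RAW cells restrict Salmonella well, so thaw a low-passage, mycoplasma-negative vial if yours are spread out and vacuolated before infection, and leave out any IFN-gamma or LPS priming. Wild-type 14028 or SL1344 should increase severalfold or more, whereas LT2, phoP or SPI-2 mutants and Typhi may do poorly. SL1344 is a histidine auxotroph, so adding histidine can help in DMEM. Restreak from the frozen stock either way.

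Rather than a fourth full run, set up one plate comparing your current inoculum with an opsonised stationary one, each at 10 and 100 µg/ml overnight gentamicin. Plate at 2, 8 and 20 hours, with spare wells for cell counts. A rise followed by a fall with fewer cells points to host cell death, while rescue by low gentamicin points to the drug. If counts fall in every condition with healthy monolayers, borrow a proven wild type and RAW stock, and swap each in separately.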